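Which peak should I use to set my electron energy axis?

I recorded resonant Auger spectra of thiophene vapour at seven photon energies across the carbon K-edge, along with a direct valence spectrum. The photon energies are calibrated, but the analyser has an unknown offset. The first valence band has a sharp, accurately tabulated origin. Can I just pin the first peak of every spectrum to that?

Only if that origin stays identifiable. Nuclear motion during core excitation redistributes vibrational intensity, so your first visible peak may be vibrationally excited, leaving calibrated kinetic energies a tenth of an eV or more too high.

Calibrate the direct spectrum, then overlay each isolated one-hole band on its resonant counterparts at matched resolution. Use the band whose envelope changes least, even if it is broader. Read its prominent peak's binding energy, BE_ref, from the direct spectrum. In each resonant spectrum, measure that peak's position, KE_ref, and add (hν − BE_ref) − KE_ref to the axis.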